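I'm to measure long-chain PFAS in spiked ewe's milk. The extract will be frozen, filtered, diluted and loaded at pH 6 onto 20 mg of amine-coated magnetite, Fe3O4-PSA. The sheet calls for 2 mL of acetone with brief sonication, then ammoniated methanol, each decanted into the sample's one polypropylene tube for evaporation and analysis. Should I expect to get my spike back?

Solvent followed by base looks like a wash followed by an elution, and I want to know where each liquid goes. Whenever a cleanup dislodges some target and that portion is thrown away, the answer comes out low.

These particles would invite exactly that error. Unlike a weak anion-exchange cartridge, they give up long-chain PFAS to plain acetone in 30 seconds. Anyone analysing just the later basic fraction would probably see only scraps.

But the loss requires the acetone to be left out, and mine goes into the same tube as the methanol. Whichever solvent releases a molecule, it reaches the instrument. I expect most of the spike back. I'll follow the sheet and send the combined extract, acetone fraction included, in our usual PTFE-free vials.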